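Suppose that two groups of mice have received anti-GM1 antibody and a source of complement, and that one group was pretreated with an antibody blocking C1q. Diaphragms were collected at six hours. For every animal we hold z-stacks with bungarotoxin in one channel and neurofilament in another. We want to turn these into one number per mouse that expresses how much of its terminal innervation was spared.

Each image arises from one of three fates. The terminal's neurofilament stays continuous, breaks into pieces that still bind the stain, or disappears. Call the numbers of such terminals N, F and A. Bungarotoxin marks the muscle's receptors in all three cases, so choosing endplates by that channel alone samples the total, T = N + F + A.

The preserved fraction is N/T. Counting neurofilament-positive endplates instead yields (N + F)/T, which is too high by F/T. Now let treatment keep terminals in N that would otherwise enter F. Their sum is unchanged, so the count detects nothing, however good the protection. Intensity and coverage share this weakness to the extent that fragments retain signal.

We must therefore separate N from F, and what distinguishes them is shape. Classify at least 100 terminals per mouse, blind to group, checking breaks through the stack. Admit only continuous, well-defined branching to N, and compare 100 × N/T with mice as replicates.

When F is near zero, signal measures suffice. Its size is hard to predict, so inspect injured and uninjured pilot tissue whenever antibody, strain, dose or timing changes.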